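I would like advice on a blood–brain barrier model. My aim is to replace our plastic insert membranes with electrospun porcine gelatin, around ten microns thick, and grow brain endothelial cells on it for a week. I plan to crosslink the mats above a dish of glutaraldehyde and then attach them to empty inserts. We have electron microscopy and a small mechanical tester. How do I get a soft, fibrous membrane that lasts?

Decide first whether your mats need a backing. On their own they can be troublesome to attach, and humidity from the dish can turn the fibers into a fused sheet. With thick polyvinylpyrrolidone (PVP) fibers underneath, gelatin fibers keep their outline and thickness through 60–120 minutes of vapor at room temperature. The PVP, which collapses into a brittle film, possibly helps by capturing moisture, although it might only be a mechanical anchor, and bare mats might manage just as well.

1. Make bare, foil-backed and PVP-backed gelatin in a single session. One route is to spin 175 µm of PVP (1.3 MDa, 10% w/v in ethanol) at 5 mL/h and 10 kV, in air at 30 °C and 20% relative humidity. Follow with about 11 µm of type A gelatin (12% w/v in 90% v/v acetic acid) at 0.6 mL/h and about 15 kV.
2. Working in a fume hood, close equal areas into separate, identical jars over 25% v/v glutaraldehyde for 90 minutes at room temperature. Backed gelatin then outlasts a week in buffered saline. Sixty minutes is too little, 15% buys a day at most, and after 5% it dissolves at once.
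3. Attach the mats while dry, with gelatin on the seeding side and no tight bends. Immerse them to remove the PVP, which has no amines and stays uncrosslinked.
4. Quench leftover aldehyde, for instance in 2 M glycine for four hours. Wash twice with buffered saline and soak in medium.
5. Image each kind as spun, crosslinked and washed, comparing fiber diameter and pore area.
6. Test stiffness on wet membranes after the PVP has gone. The dry stack would overstate it at least ten thousandfold.

Seed on bare gelatin if it keeps its fibers and attaches in one piece. If it does not, make the PVP backing and the 90-minute treatment your standard.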